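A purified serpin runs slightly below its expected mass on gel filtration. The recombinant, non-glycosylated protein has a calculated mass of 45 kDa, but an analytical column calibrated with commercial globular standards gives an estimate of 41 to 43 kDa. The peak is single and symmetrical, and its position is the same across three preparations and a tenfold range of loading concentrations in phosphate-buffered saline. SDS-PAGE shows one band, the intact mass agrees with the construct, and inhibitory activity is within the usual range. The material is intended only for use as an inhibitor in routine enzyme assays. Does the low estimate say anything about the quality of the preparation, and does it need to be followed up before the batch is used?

No, the low estimate does not point to a problem, and the batch can be used without follow-up.

Gel filtration measures hydrodynamic size, and converting that to mass assumes that the protein has the same shape and hydration as the standards. Errors of 10% or more are routine, so a result 4 to 9% below the calculated mass is what a normal monomer can be expected to give.

Your other results are better evidence of quality. The intact mass excludes truncation, the symmetrical peak at a constant position argues against aggregation or self-association, and normal inhibitory activity shows that the protein is in its functional fold.

Record the elution volume as the benchmark for future batches and go ahead with the assays. Single-use aliquots kept at −80 °C will help preserve activity, since repeated freezing and thawing can aggregate serpins.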